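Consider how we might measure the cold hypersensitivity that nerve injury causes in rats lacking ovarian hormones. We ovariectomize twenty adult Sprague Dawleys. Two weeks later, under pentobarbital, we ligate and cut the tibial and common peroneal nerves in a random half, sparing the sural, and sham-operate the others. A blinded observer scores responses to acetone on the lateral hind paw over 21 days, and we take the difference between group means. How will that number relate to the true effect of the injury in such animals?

Your comparison turns on whether anything besides the nerve lesion differs between the groups. Ovariectomy is the first candidate, since hormone loss can alter skin blood flow, temperature sensitivity and sensory neuron channel expression, and the operation itself causes soreness. However, all twenty rats undergo it before randomization, and two weeks allows the wounds to heal and ovarian hormones to clear. A shared baseline shift subtracts out. If hormone loss changes the response to injury, that is part of the effect you want to measure. It would only obscure that effect if shams already scored near the maximum, which is unlikely given how mildly uninjured rats respond to acetone.

The surgical materials also do more than their intended jobs. Pentobarbital lowers body temperature and depresses responses, but for hours, and in both groups. Skin preparation, incision, muscle retraction and wound sutures cause local irritation that the sham reproduces. The ligature provokes some inflammation at the nerve stumps, but that belongs to the injury model. Stretching the sural nerve could alter its responses, though ordinary care makes this an occasional source of scatter.

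Acetone wets, touches, smells and removes skin lipids as well as cooling, and repeated handling on the testing mesh can produce habituation. Both groups get the same exposure, and spaced drops should do little to the skin. Injured paws are also sensitive to touch, so a forceful squirt could add a mechanical response, but a gently applied drop contributes little beside the evaporative cooling. The lateral paw is the right site because the spared sural nerve still supplies it.

Your difference between means should therefore be an essentially unbiased estimate of the injury's effect on acetone responses in ovariectomized rats, relative to sham surgery, differing from the true value mainly by sampling error. Expect clearly higher scores in the injured group, emerging within the first week and persisting through day 21.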